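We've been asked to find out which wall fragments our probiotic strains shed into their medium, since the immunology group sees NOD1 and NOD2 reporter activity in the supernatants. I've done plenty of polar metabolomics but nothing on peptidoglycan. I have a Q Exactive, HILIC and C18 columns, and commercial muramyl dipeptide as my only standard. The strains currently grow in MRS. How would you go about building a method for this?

I'd build an untargeted C18 method and use the reporter assay to tell you which fractions matter. Tackle the medium first, because MRS brings abundant peptides, Tween 80 and possibly its own reporter activity. Have uninoculated MRS tested now, and move to a defined medium with minimal Tween. If growth is poor, incubate washed MRS-grown cells in it for a few hours.

- Collect exponential and stationary supernatants in triplicate, with medium blanks. Filter at 0.22 µm, then through a rinsed 3 kDa membrane. Assay both sides, and digest the retentate with mutanolysin if it is active.

- Make reference material by digesting each strain's purified wall with mutanolysin overnight at 37 °C. This supplies the retention times and spectra you lack.

- Run C18 with 0.1% formic acid, holding at 0 to 2% acetonitrile as the column allows, then rising to 30% over 30 minutes before washing. Use HILIC for small stem peptides that elute in the void.

- Start in positive mode at 70,000 resolution over m/z 200 to 2000, with top-five MS/MS at stepped NCE 20, 25 and 30. Allow singly charged precursors.

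- Search with PGFinder or a custom list covering sugar-free stems, amidation, O-acetylation, deacetylation and anhydro forms. The GlcNAc fragment at m/z 204.087 is a useful flag, but misses free peptides and MDP. Include stems starting at D-Glu, since the cells' hydrolases may remove L-Ala. Glu-DAP-Ala has the same formula as Tri-DAP (Ala-Glu-DAP), so assign the order by MS/MS.

- Spike MDP (protonated m/z 493.214) before and after preparation to measure recovery and suppression. Two anomer peaks are normal. Borohydride reduction merges them but destroys NOD2 activity, so keep assay material unreduced.

Check your strains' wall types early. NOD1 recognises DAP-containing fragments, which fits L. plantarum or Bacillus, whereas activity from a lysine-type strain suggests medium background, contamination or another pathway.

Finally, collect one-minute fractions, dry them and test them alongside the parental reporter line. Buy iE-DAP and Tri-DAP as NOD1 standards, and report anything without a matching standard as relative abundance.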